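# Setting target speed for saccades to revolving targets

Human saccades to a target circling fixation land inside the orbit, and fall shorter as speed rises. On a 12° radius, expect to lose about a quarter of the amplitude at 0.5 revolutions per second (rev/s). At 2 rev/s, the usual attentional tracking limit, expect to lose nearly half, with double the amplitude scatter. That limit comes from different tasks and observers, so comparing it with saccades isn't like-for-like.

When measuring landing points, the best bet is a linear speed ceiling near 20°/s of visual angle. Undershoot appears to follow linear speed, although revolution rate plus radius explains it nearly as well.

The likely cause lies in planning or executing the saccade, though a smeared position signal remains possible. Either way, do not assume landing points show perceived position.

Anyone measuring landing points should first pilot speeds around the ceiling at their smallest and largest radii, matched once for linear speed and once for revolution rate. Keep one ceiling if gain (amplitude divided by radius) is acceptable and agrees at matched linear speed; otherwise set one per radius.

1. Choose your lowest tolerable gain, g. The first ceiling to try is v = −100 ln[(g − 0.39)/0.56]. Gains of 0.90, 0.85 and 0.80 allow about 9, 20 and 31°/s.

2. Convert to revolution rate with f = v/(2πR), for radius R in degrees. At 4°, 8° and 12°, 20°/s gives about 0.8, 0.4 and 0.26 rev/s.

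3. Intermix stationary trials as each observer's baseline for gain and peak velocity. Blank the target at saccade onset to limit adaptation. Keep short saccades, since discarding them hides the problem.

4. Analyse direction separately, because the ceiling protects only amplitude. At 12° and up to 0.5 rev/s, expect saccades to point where the target was about 80 ms before saccade onset; observers differ widely at higher rates. Direction scatter at 12° is roughly √[6.5² + (360f × 0.087)²] degrees of polar angle. Slow down if lag or scatter is excessive.

If you need faster motion, provide a visible or remembered stationary goal on the orbit, and have observers time their saccade to meet the target. At 10–12°, this largely restores gain up to 2 rev/s, but landing points then report the goal. Self-timing or a different go cue may also contribute. Moving the target in jumps does not cure undershoot.

These numbers are starting values for speeded saccades cued by fixation offset, at radii of 4–12°, without postsaccadic feedback. Check before relying on them elsewhere. The tracking limit remains the guide for covert tracking.

By default, start at 20°/s, confirm gain against stationary trials, and analyse direction separately.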